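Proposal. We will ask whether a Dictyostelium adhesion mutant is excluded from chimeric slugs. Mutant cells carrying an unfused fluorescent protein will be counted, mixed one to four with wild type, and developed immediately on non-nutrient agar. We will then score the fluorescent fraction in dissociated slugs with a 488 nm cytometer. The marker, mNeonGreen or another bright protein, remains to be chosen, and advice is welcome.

Review. Unequal growth rates often confound mixtures, but these strains never feed together. The weaker assumption is that a cell marked before differentiation stays marked afterwards. A change of state can alter a marker's lifetime, and a cell that goes dark is counted as absent. Here faded mutants would be scored as wild type, producing the very exclusion you are looking for.

Unfused mNeonGreen has a free C-terminus, and in that form it can shine in growing Dictyostelium yet mostly disappear from slugs, possibly by degradation. Placing a partner after it can help, but since your marker stands alone, specify Achilles, which 488 nm also excites.

Laboratories disagree about this loss, so include a pilot with both markers in matched vectors. Develop each labelled population unmixed, inspect about ten whole slugs, and compare the fluorescent fractions before and after development. Proceed with Achilles once you have confirmed that its fraction holds steady.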